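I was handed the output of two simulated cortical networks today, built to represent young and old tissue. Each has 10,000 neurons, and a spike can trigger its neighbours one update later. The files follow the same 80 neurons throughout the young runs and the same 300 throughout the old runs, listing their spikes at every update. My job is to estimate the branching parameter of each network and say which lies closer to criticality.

I will fit all the logged neurons at the native time step. That means summing them into A(t), finding the slopes of A(t+k) on A(t), and fitting r_k = b·m^k over several autocorrelation times, with the usual stationarity checks.

Should 80 versus 300 worry me? It would if these fixed subsets were also summed into slow frames, as in calcium imaging, because that combination biases m downward. Here each sample is one propagation step, so nothing is pooled over time. Multistep regression should tolerate this subsampling, and I can compare the estimates without matching counts.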